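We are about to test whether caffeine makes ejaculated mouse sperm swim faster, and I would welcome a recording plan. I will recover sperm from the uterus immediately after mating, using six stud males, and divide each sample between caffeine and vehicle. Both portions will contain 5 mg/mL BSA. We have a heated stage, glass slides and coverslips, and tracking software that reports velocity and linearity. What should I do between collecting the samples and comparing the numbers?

Freshly ejaculated mouse sperm cling to glass by their heads even when BSA is present. Plan for around three quarters doing so, although few epididymal sperm would. Trapped cells go on beating and drag down average straight-line velocity, so if caffeine merely loosened them, you could wrongly conclude that it increased speed. Letting samples sit will not reliably free them.

Spend your first mating on finding a surface they do not hold on to. Give warm slides and coverslips a dip in molten 0.5–1% agarose in water, then drain and dry. Face the coatings inward, separate them by about 100 µm, and soak with 37°C medium, draining before loading.

Agarose is a reasonable first guess that needs checking. Run that fresh ejaculate on coated and ordinary glass side by side, watching for pinned heads with active tails. An epididymal sample cannot reveal a failed coating. Continue once roughly nine in ten motile cells or more stay free and beat normally.

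Record caffeine and vehicle portions at matched, early times. Compare free swimmers within each male, report attachment in both portions and, if it differs, repeat the calculation with attached cells included.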